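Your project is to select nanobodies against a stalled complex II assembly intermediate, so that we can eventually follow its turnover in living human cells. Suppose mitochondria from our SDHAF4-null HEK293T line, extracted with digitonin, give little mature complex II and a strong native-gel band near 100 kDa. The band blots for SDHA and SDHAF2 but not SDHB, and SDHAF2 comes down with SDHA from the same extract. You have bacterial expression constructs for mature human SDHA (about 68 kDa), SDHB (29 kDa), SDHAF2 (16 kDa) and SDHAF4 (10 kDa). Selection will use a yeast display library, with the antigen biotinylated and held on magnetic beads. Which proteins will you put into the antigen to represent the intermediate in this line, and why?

The band contains SDHA and SDHAF2, and their co-precipitation argues that they are bound together rather than merely migrating together. One copy of each adds up to about 84 kDa, so the question is whether the apparent 100 kDa calls for another component.

Adding SDHAF4 would bring the total to 94 kDa, but your line cannot make it, so it cannot be in this intermediate. SDHA with SDHB would give 97 kDa, but the band does not blot for SDHB. An epitope can be hidden on a native blot, yet its absence also makes biological sense, because SDHAF4 helps SDHA pass from its SDHAF2-bound state to SDHB. Losing it should stall assembly before that handover.

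A second SDHAF2 or an unknown partner is possible, but the size gap is weak evidence for either. Native migration depends on shape, charge and bound dye or detergent, and an 84 kDa complex could easily run near 100 kDa. I would not hold up selection over that difference.

What matters more is the state of SDHA. SDHAF2 promotes covalent attachment of FAD, a step that comes before SDHAF4 is needed, so I expect the stalled complex to be largely flavinylated. Bacterial SDHA made alone may not reproduce that conformation. Also, many nanobodies selected against the pair will recognize just one subunit, and those could report free protein or mature complex II in your cells.

I would use SDHA and SDHAF2 only, coexpressed, incubated with FAD and fumarate, and purified as a one-to-one complex by gel filtration. Put the biotin on a tag on SDHAF2, so that SDHA reaches the beads through its partner. Confirm covalent FAD by fluorescence of the SDHA band on a denaturing gel, and deplete the library against each protein alone to favor binders specific to the pair. I am confident about the composition, though less sure how readily such binders will emerge.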